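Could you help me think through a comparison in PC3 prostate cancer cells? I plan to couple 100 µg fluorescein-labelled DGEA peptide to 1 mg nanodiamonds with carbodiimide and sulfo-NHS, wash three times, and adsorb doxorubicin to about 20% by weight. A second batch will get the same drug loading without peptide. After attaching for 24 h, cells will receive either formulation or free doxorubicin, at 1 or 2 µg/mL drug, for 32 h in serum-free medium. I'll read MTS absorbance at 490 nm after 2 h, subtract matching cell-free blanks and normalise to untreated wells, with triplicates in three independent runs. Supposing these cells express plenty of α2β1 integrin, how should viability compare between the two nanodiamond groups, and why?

Let's follow the drug. DGEA binds α2β1, so a particle displaying many copies should stick to these cells and enter them more readily, delivering more doxorubicin at the same nominal dose.

Now suppose we got a misleading answer with good blanks. What could they miss? Fluorescein, doxorubicin and particles retained by cells all contribute at 490 nm. But 2 µg/mL drug means about 10 µg/mL particles and at most roughly 1 µM fluorescein. That dye would add only a few hundredths of an absorbance unit even if all of it stayed, and would slightly understate killing.

Further back, the blanks cannot see failed coupling. DGEA has no lysine, so an N-terminal label could occupy its only amine. A peptide made for conjugation should have a free amine or linker, and we can settle that from its specification.

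With the peptide attached, we should expect lower viability with DGEA nanodiamonds than with untargeted ones at both doses, through greater integrin-mediated uptake, and more killing at 2 µg/mL. Drug leakage and particle settling over 32 hours will probably narrow the gap without reversing it. Competition with an α2β1-blocking antibody would test the mechanism.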